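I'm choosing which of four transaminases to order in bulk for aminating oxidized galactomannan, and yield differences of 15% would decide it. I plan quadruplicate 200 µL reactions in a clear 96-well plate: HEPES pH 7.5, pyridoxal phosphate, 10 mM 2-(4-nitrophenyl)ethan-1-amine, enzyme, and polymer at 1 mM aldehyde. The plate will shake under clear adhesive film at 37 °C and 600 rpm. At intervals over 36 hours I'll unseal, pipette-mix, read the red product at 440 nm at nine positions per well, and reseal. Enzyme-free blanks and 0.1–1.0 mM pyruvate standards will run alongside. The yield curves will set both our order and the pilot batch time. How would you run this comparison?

Several things could disturb a 36-hour plate assay. Repeated unsealing allows some evaporation, but that should affect the four enzymes similarly. Pyridoxal phosphate absorbs near 440 nm, and the donor can form imines with polymer aldehydes without enzyme, but your blanks should cover much of that background.

The more serious issue is the red product itself. It forms when the deaminated donor condenses with more donor, and it precipitates. That is convenient for spotting active enzymes, but absorbance measures yield only if the pigment stays dispersed in the same way in samples and standards. Over hours of shaking it can clump, settle or stick to the walls, film and pipette tips. Mixing and reading nine positions average out patchiness, but cannot recover material removed at each opening.

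Galactomannan makes the comparison less secure. It is viscous, and its oxidized form can crosslink through hemiacetals and, once aminated, imines. It may suspend or trap pigment and change turbidity as the reaction proceeds, whereas the pyruvate standards contain no polymer and the blanks make little pigment. These errors could plausibly exceed 15%, and pigment loss could create an early plateau that you would mistake for completion. Adding solvent to dissolve the pigment risks precipitating the polymer.

I am fairly confident that the colour curves are too risky to set either the order or the batch time, so I would make two changes. First, run separate capped reactions for each time point and stop each one whole. Second, measure amination on the polymer itself by precipitating and washing it, hydrolysing it with acid, and quantifying the amino sugar by LC-MS against a standard carried through the same workup. Base both decisions on those yields.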